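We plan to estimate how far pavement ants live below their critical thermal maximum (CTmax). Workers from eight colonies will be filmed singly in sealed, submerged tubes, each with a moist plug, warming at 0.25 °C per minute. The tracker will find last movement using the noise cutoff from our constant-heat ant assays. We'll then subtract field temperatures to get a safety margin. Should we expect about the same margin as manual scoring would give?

Drying out is the familiar objection to ramping small insects, but a moist plug in a sealed tube deals with that. Less obvious is that your answer hangs on one final detection, under a rule tuned for other circumstances. Such a rule can overlook real activity and stop the clock early, or accept a single disturbance and stop it late. Its behaviour in one procedure doesn't settle its behaviour in the next.

Here the contest is between faint leg movements and things like bubbles on the glass. One bubble twelve minutes after coma would widen the margin by 3 °C and make the ants seem safer than they are.

I suspect that your margin will be too wide. With flies, a cutoff from static assays can put ramp CTmax too high even while putting static knockdown far too early, probably because false detections after coma prevail. That evidence is from one rig and doesn't cover ants, so establish the direction on your own ramp. Film dead workers throughout it to see whether noise climbs with temperature, and set the cutoff accordingly. Then score some workers from every colony by eye, and calculate automated minus manual CTmax before computing any margin.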